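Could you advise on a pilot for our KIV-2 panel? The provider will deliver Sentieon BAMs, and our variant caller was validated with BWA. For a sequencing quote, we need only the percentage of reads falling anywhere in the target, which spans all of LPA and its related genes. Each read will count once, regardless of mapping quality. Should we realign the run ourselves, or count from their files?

You are relying on another pipeline's choices among nearly identical destinations, and such choices persist in anything computed from just one destination. In KIV-2 calling, they determine which reads get extracted, so variants can be lost or invented despite realignment to one unit.

Reads may well be divided differently in your files too. But your target contains both the repeat and the relatives that compete for its reads, and you want only their sum. Moving a read from KIV-2 to KIV-3 leaves that sum unchanged. Remapping with the validated pipeline matters for extracting and calling the repeat, which this quote doesn't involve. Count the primary alignments that overlap the target in the provider's files and divide by total reads.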